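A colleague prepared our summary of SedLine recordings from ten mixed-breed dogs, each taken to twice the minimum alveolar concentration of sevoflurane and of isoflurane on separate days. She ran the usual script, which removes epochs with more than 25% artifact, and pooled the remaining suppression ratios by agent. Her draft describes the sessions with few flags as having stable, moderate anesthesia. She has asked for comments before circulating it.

Artifact flags in such recordings can come from movement, faulty electrodes or heavily suppressed EEG itself. That last source is inconsistent. At peak suppression, artifact may exceed awake values under sevoflurane while staying below them under isoflurane or propofol, although this pattern is unexplained and thinly supported.

The main problem is therefore the script, which may remove the deepest periods unevenly and create a false difference between agents. Restore those epochs and examine the waveform, suppression ratio and muscle activity together. Count nearly flat epochs with low muscle activity and sound impedance as probable suppression, checking the corresponding dose and blood pressure. Reserve rejection for evidence of contamination, such as movement or poor contact.

The phrase "moderate anesthesia" also needs support, because an almost entirely suppressed trace can attract few flags. Measure 100 × suppressed time / total time on the raw EEG and compare it with the displayed ratio.

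The revision should summarize each dog before averaging, list data lost under each agent, and show both filtered and unfiltered results.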